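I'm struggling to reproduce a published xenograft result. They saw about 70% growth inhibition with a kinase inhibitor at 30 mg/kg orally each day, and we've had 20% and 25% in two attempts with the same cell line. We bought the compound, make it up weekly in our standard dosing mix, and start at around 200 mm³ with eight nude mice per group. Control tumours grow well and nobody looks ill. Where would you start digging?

I'd start with drug exposure, particularly your formulation. Two similar results with healthy control growth suggest a systematic difference. In order of likelihood:

- The vehicle or storage is limiting the dose. Many kinase inhibitors dissolve poorly, and can settle or degrade over a week. Copy the paper's vehicle and pH, prepare it daily, and resuspend between mice.
- The powder differs. Salt and free base can absorb very differently, so match their form, check the weight correction, and confirm identity and purity by LC-MS.
- The designs differ. If they started at 100 mm³, match that, and check that you calculate inhibition the same way on the same day.
- Your cells have drifted. Check STR profile and mycoplasma, and thaw an early passage.

Before another efficacy study, compare fresh compound and week-old mix against the published cell IC50. If only the old mix is weak, blame storage. If both are, try another supplier's batch to separate compound from cells.

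Then dose tumour-bearing mice once with your formulation or theirs, collecting plasma and tumour at about 2, 8 and 24 hours, three mice per point, plus vehicle controls. Measure drug levels and target phosphorylation, freezing tumours immediately because phosphosignals fade quickly.

If both formulations suppress the target well, ask the authors for their cells and exact protocol.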